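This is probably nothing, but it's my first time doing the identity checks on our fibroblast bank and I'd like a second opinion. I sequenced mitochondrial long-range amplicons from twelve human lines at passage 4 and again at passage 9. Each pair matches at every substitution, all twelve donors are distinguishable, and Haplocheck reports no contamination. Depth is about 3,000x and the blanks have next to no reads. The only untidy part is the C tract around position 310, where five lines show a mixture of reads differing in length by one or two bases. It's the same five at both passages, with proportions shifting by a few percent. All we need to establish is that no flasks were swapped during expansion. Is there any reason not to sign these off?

No, you can sign these off. Every line matches itself across passages and differs from the other eleven, so a swap between passages 4 and 9 would have been obvious. Your depth is ample, and the blanks and Haplocheck results support that conclusion.

The mixture around position 310 is expected. That C tract, often called D310, is among the most variable parts of human mitochondrial DNA, and many people carry several lengths of it. Longer tracts also slip during PCR and sequencing, so shifts of a few percent are ordinary. Seeing it in the same five lines both times is what you would expect from correctly labelled flasks. Length variation there is routinely disregarded in identity comparisons, and nothing needs repeating.

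For the record, you could write: "All twelve lines have distinct mitochondrial haplotypes, with complete agreement at substitutions between passages 4 and 9. No contamination was detected. Length variation at positions 303 to 315 was seen in the same five lines at both passages and excluded from the comparison. There is no evidence of a swap during this expansion."

Keep the passage 4 variant lists with the bank records, so that future thaws can be checked directly against them.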